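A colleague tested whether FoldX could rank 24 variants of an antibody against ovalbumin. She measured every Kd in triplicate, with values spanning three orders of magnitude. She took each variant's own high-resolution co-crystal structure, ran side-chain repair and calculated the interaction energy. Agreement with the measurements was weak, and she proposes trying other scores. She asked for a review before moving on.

Bootstrap over variants to put an interval on the correlation with ΔG = RT ln Kd, and set FoldX aside if even the upper end is too low to be useful. Had the complexes been modeled from a template, weak agreement could have come from the building program, and rebuilding with another would come first. Here each variant was scored on its own crystal structure, so there is no such builder to blame. Her reading is sound. She should compare other scores on the same structures, as proposed.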